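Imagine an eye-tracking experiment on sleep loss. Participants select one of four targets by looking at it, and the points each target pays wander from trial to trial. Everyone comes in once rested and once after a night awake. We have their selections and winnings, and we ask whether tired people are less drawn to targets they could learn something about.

You might control for repeating the last selection. But habits reach further back, and they mimic avoiding uncertainty, so weaker habits can disguise weaker exploration. Instead, give every target a trace, starting at zero: H ← H + α(c − H), with c equal to one if selected and zero otherwise. Put expected reward + ρH + φU into your softmax. A reasonable first choice for U counts the distinct rivals selected since that target's last turn. Let sleep loss shift both ρ and α, alongside φ and inverse temperature. Only then read φ's shift as exploration.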